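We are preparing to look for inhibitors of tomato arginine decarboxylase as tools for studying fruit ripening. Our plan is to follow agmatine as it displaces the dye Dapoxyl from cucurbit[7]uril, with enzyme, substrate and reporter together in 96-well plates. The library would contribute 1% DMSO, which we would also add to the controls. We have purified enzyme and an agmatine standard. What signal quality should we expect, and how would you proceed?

Your signal may be fine, but the solvent is a risk that you should measure first. With cucurbit[6]uril and DSMI in Tris at pH 7.5, DMSO dims the reporter itself, taking about half the signal near 0.05% and most of the assay window at 0.5%. It probably competes for the host's cavity, although that is unsettled. Those figures cannot be assumed for your pair, which may be far more tolerant. Still, 1% DMSO is about 140 mM, so even weak binding could disturb a micromolar reporter. Vehicle controls would correct an offset without recovering any lost window.

1. Prepare one enzyme-free plate with your reporter in your assay buffer, at 0, 0.005, 0.015, 0.05, 0.15, 0.5 and 1% DMSO.
2. At each level, read triplicate wells with and without the amount of agmatine you expect the reaction to make.
3. Subtract one mean from the other. This gap is your window at that solvent level.
4. If the window at 1% stays near its solvent-free size and well above noise, keep your one-well assay with matched vehicle. Dilution would only add a transfer, use more enzyme and substrate, and sacrifice continuous reading.
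5. If it shrinks badly, dissolve the water-soluble compounds in water. For the others, run the reaction without reporter and dilute timed samples into it, just enough to reach the highest harmless DMSO level. If that level were 0.05%, for example, you would need a 20-fold dilution, such as 10 µL into 190 µL.
6. Dilution lowers the agmatine too, so adjust enzyme, substrate and reaction time until you can detect it. Compare inhibitors within one format, because IC50 values can shift between formats.
7. Using uninhibited and enzyme-free controls, calculate the Z-factor as 1 − 3 × (sum of their standard deviations)/(absolute difference between their means).

Commit the library once the product is detectable and that value exceeds 0.5.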